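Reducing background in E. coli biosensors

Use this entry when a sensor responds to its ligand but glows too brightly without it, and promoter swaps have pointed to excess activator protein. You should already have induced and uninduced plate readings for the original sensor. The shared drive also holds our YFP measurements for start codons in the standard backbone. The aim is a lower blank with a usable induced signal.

1. Do not pick codons from the YFP file. On another gene, even in this backbone, their strengths can differ severalfold and reorder, including those of the usual starts.
2. Replace the activator's start with three randomized bases, so that all 64 candidates are available in the context that matters.
3. Read about 100 clones with and without ligand, beside the original. This will very likely catch a good variant if a few exist.
4. Choose by blank and induced signal, because unlikely codons may work best.
5. Sequence, remake and reread your choices to exclude stray mutations.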